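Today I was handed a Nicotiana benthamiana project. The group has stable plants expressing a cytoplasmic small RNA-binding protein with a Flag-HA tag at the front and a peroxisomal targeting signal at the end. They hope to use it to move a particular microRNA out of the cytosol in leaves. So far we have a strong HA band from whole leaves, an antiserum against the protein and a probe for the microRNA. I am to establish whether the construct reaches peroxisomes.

A quick verdict from one equally loaded blot could label a working construct a failure. I would be expecting it to enrich like a resident enzyme, but an HA-tagged carrier can deliver RNA efficiently and leave hardly any detectable protein in the organelle. Our antiserum might show just as little. The microRNA should be my main readout.

First, I need matched plants with the same tagged protein but no signal, and I must confirm that nothing follows the signal in the targeted construct. Since we have the antiserum, I will include an untagged version too. Without it, I would have opted for a minimal tag.

Second, I will purify peroxisomes from the lines side by side, starting with about 20 grams of fresh leaves each, never frozen. Every preparation must supply both RNA and protein.

Third, I will run separate blots for the fusion and hydroxypyruvate reductase. The fusion blot gets more peroxisomal protein, with the amount set by a loading series, and I will record the difference.

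Fourth comes the deciding test. Across biological replicates, the microRNA should appear in peroxisomes only when the signal is present. That comparison counts only if both lines have the RNA in total extract and comparable marker recovery.

Fifth, if the RNA arrives, I keep the line even with a blank protein lane. If I see neither, I write "import unproven" and consider whether the C-terminus is buried.

Last, I will compare the cargo with an immunoprecipitate of the tagged, untargeted protein, and use mass spectrometry to check that another RNA-binding protein is not the carrier.

The evidence behind this is limited and comes from Arabidopsis, so my untagged line will show whether the tag matters here. I cannot assume degradation or export, and the RNA must survive inside to be seen. Even a positive result will not tell me the binding affinity or what fraction of the fusion entered.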